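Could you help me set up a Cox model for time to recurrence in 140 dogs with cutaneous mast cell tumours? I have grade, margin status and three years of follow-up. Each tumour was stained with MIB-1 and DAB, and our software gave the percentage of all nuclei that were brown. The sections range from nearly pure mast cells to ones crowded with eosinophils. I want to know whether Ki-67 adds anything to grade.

Most people would enter those percentages straight into the model, but granulocytes often stain faintly and nonspecifically, so inflammation can masquerade as proliferation. Dividing by area keeps those false positives.

Rescore first. Grade nuclei by central DAB intensity, starting with strong below 70 (0 darkest, 255 lightest). Adjust on inflamed slides until granulocytes drop out and clearly labelled tumour nuclei remain. Model strong nuclei per mm² of tumour alongside grade and margins, then refit without markedly inflamed cases. Treat any association as exploratory, and check tumour specificity with KIT/Ki-67 double labelling.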